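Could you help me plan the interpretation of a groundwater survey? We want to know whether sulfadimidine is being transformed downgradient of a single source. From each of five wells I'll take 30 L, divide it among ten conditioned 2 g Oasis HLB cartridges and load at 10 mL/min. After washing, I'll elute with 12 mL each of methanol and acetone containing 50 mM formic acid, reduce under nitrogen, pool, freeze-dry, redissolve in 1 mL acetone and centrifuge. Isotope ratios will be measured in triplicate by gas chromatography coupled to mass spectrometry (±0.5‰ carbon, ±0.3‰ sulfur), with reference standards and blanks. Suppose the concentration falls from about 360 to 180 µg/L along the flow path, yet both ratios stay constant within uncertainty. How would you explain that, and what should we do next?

The likeliest explanation is dilution and dispersion, perhaps with sorption if the plume is still advancing. You would have no isotopic evidence of transformation.

Bond cleavage usually enriches the remaining compound in heavy isotopes, whereas these physical processes barely change the ratios. If reaction caused the whole halving, the shift would be about 0.7 times the magnitude of the enrichment factor. An illustrative factor of −3‰ would give roughly 2‰, easily visible for either element. Pathways with factors smaller than about 1‰ could escape detection.

Your workup is unlikely to be hiding a shift. Each cartridge receives at most about 1 mg on 2 g of sorbent, sulfadimidine is involatile, and sorption and elution fractionate very little. Any small bias would be shared by all wells, whereas masking would require it to change along the flow path and cancel both isotope trends.

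Next, compare sulfadimidine with a conservative tracer from the source, such as chloride corrected for background. If both halve, dilution explains the decline. If sulfadimidine falls faster, measure sorption and look for transformation products.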